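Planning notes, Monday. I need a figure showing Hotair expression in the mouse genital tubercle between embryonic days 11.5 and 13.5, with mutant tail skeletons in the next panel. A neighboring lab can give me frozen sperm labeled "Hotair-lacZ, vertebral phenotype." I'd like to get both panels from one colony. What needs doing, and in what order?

That label only covers my skeleton panel. The vertebral phenotype comes with either the 2.3 kb replacement from exon 1, which fails to report, or the 0.43 kb replacement from exon 2, which stains the tubercle and tail bud. Knowing that the RNA is there won't tell me whether these embryos will turn blue.

So before paying for IVF, I'll ask for the breakpoints and any embryo staining from this very line.

If it is the working exon 2 allele, with exon 1 and intron 1 intact, I can use heterozygotes for expression and homozygotes for bones. If it is the known 2.3 kb allele, I'll decline it and source the other.

An independently made large deletion might report, but I'd have to pilot it. That means staining day 12.5 heterozygotes, wild-type siblings and a dependable lacZ strain in one batch, alongside Hotair in situs. Missing or misplaced blue with good controls and RNA present would rule it out.

I'll request the map today, and default to the exon 2 line unless their staining demonstrably matches the RNA.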